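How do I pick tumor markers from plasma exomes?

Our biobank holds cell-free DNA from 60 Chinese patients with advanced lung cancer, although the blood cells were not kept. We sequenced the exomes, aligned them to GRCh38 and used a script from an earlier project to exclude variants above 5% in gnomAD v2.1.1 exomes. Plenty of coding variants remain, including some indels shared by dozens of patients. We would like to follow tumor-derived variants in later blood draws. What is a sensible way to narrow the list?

Start by redoing the population filter with current data. Plasma contains the patient's inherited variants as well as tumor mutations, and your script relies on one old resource to tell them apart. A 5% threshold feels safe because large databases estimate common frequencies precisely, but that only helps for alleles they list. Your shared indels could be ordinary polymorphisms with no entry.

In tumor exomes on GRCh38, updating the release can remove tens of percent more coding variants. The evidence is narrow, and the gain in your plasma data may differ, so check it as you go.

1. Split multiallelic records, left-align and trim indels, and attach current ancestry-matched frequencies. Keep "not found" separate from a frequency of zero.
2. Exclude a variant if it exceeds 5% in even one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Chinese reference panel. Current exomes will probably do most of the work, while a local panel alone can miss a great deal.
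3. Run the same calls through the old and new exome releases. The percentage gain is 100 × (new removed − old removed) / old removed. Tabulate it by variant type and by previously absent versus previously below threshold.
4. Search any further local resource for widely shared survivors and your chosen markers.
5. Review the exclusions, which can include artifacts and real mutations. Where only gnomAD exomes call a variant common, read its quality flags and allele number. If you can obtain ancestry-matched normal exomes, put them through the same pipeline and compare which variants count as common.
6. For each marker, divide the number of carriers with an allele fraction of 40–60% by the total number of carriers. A result above one half marks it as possibly inherited.

Finally, save the white cells at the next draw. You need matched normal DNA to confirm that a marker is somatic.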